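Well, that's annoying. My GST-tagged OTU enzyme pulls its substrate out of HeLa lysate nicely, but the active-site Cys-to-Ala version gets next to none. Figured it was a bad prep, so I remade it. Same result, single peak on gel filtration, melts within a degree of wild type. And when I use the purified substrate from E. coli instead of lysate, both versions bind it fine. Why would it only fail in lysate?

My best bet is that the mutant is clogged with free ubiquitin or chains from the lysate. Cys-to-Ala DUBs can bind ubiquitin very tightly, so what wild type would release stays bound and can block substrate access. Your E. coli substrate comes without that competition, and your controls argue strongly against misfolding.

The other possibility is that the cellular substrate is mostly ubiquitylated. Wild type would trim it to the band you expect, while the mutant would recover an easily missed smear.

1. Blot both pulldowns for ubiquitin and substrate, keeping the whole lane. Strong mutant-specific mono- or di-ubiquitin bands at 8 to 17 kDa suggest clogging. A ubiquitin smear fits either explanation, but a substrate smear points to the second.

2. Treat washed mutant beads with about 1 µM USP2 catalytic domain for 30 to 60 minutes at 37 °C, and run the entire reaction. If the substrate band appears, it was there all along.

3. If it doesn't, pretreat the lysate with USP2, omitting NEM and iodoacetamide. Restored binding supports competition, but failure doesn't exclude it, since the released ubiquitin may also clog the mutant. Test directly by adding free ubiquitin or chains of your OTU's preferred linkage to the purified binding assay.

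For future pulldowns, keep wild type as your main bait and retain proteins that bind only to it as candidate substrates. For an inactive comparator, try Cys-to-Arg, which can inactivate the enzyme while obstructing ubiquitin binding. Check its folding and binding to purified substrate first. Cys-to-Ser may still trap chains.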